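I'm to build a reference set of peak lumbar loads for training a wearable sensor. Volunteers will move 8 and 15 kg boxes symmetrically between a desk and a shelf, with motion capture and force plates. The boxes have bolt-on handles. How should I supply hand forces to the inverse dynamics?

I could simply declare the hands' share to be 100%, but a wrongly declared share corrupts whatever gets estimated next. Virologists who assume that two colour tags contribute equally, when they don't, undercount the genomes founding an infection.

My share would be wrong whenever the furniture bears weight, and the sensor would learn the resulting excess as truth.

Mass-based forces can inflate spinal peaks by up to about 25% in the first and last quarters of handling, and pull them towards pickup or placement. Labs disagree, so I'll check by comparing both methods. For the reference values I'll use six-axis handle load cells, without adding box mass. I'll also require the maximum vertical pelvis residual to be under 5% of peak net external force, since averages can bury spikes.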